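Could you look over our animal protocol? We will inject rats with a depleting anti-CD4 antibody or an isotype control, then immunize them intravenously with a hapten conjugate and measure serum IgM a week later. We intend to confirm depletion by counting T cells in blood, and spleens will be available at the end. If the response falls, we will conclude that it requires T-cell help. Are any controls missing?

Add a splenic B-cell count, because your antibody also targets potential IgM producers. Rats differ from mice in having CD4 on most marginal zone B cells, nearly half of which match T-cell levels. Expect treatment to remove many and spare follicular cells, although this is predicted from staining alone.

1. Collect spleens from extra treated and control rats on immunization day.
2. Count CD45RA-positive, HIS57-bright marginal zone cells, follicular cells and CD3-positive cells per spleen, without gating on CD4.
3. If marginal zone numbers fall, do not attribute reduced IgM solely to lost T-cell help.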